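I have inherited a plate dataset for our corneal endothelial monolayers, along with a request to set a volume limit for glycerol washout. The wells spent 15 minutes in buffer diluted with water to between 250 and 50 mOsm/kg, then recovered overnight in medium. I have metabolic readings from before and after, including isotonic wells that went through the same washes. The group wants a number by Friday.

What counts is locating the lowest osmolality at which recovery still matches the controls, so I'll plot normalized after-to-before ratios and leave a margin. Isotonic osmolality divided by my chosen value gives the maximum relative osmotically active volume.

Do I need parallel sugar and salt series? For shrinkage I would, since added sucrose can be harsher than nominally equivalent NaCl, and the literature is inconsistent enough that I'd test that myself. But these wells were swollen with water. There is no added solute to confuse the reading, so the ordinary analysis stands.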